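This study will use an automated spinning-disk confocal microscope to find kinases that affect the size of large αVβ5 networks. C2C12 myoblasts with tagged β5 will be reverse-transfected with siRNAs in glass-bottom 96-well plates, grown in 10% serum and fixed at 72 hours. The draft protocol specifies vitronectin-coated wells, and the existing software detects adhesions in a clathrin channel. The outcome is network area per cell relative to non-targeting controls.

We will coat the wells with thin, neutralized, polymerized collagen I. Fibrillar collagen yields networks within three days, while vitronectin takes about ten and would leave our controls with little to measure. Because this timing difference has not been quantified, a pilot will score network-bearing cells on both coatings at 24, 48 and 72 hours.

Networks will be segmented from β5 together with stonin1 staining, since most of their area lacks clathrin. We will divide network area per cell by the control mean and report clathrin plaques as a separate outcome.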